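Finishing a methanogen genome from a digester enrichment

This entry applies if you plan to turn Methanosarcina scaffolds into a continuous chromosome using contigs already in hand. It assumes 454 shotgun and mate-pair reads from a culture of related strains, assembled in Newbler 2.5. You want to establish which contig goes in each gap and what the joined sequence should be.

The customary rule is to accept only contigs that agree with the flanks all the way to their ends, but this can reject the correct piece. In mixed Dehalobacter assemblies from the same software, a repeat shared by several loci often has a tip matching only one. Expect that here too.

Run BLASTN with the 1,000 bases bordering each side of the gap against every contig. Inspect hits above 95% identity with E-values below 1e-10, including those that stop before the contig ends. Continue from each new contig until the sides meet, reusing repeats as needed.

If a tip disagrees, search it by itself. Remove it in favour of the unique flank if it matches the flank of another copy and reads anchored at this gap do not support it. Otherwise it may indicate a strain variant or the wrong repeat, so retain both paths for long-insert pairs or PCR to settle.

Merge the pieces with each overlap represented once. Accept fills that fit the gap estimate and have pairs across both junctions, and keep the rest open for further testing.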